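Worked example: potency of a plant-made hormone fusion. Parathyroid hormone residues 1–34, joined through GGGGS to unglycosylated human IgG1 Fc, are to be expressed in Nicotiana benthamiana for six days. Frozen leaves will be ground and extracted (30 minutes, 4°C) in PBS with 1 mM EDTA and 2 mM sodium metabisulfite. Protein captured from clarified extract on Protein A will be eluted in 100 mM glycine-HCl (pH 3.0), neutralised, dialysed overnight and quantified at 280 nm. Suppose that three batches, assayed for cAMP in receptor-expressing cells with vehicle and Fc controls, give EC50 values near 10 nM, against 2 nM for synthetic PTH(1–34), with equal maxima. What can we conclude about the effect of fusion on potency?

Let's start with what our concentration axis measures. Protein A selects for Fc, and absorbance at 280 nm comes mostly from Fc, whether or not active hormone is attached. PTH(1–34) is flexible and readily cleaved, and losing just its first two residues cripples cAMP signalling. We expose it to plant proteases for six days, then extract it without serine or cysteine protease inhibitors.

How much damage would we need? If only a fifth of the material were active, a nominal 10 nM would be 2 nM, explaining the whole shift. That much clipping is realistic for a peptide–Fc fusion in these leaves. Equal maxima are expected when inactive Fc dilutes a full agonist, and all three batches would suffer similar processing.

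Oxidation of methionines 8 and 18 could also lower potency, although brief, cold extraction with EDTA makes that a lesser concern.

We can conclude that the preparations reach the full response and are about fivefold less potent per nominal mole, but we cannot attribute that to fusion. Clipping probably explains some of the gap and could explain all of it. We should measure the intact fraction by reduced intact-mass LC-MS, since gels miss small truncations, then enrich intact fusion and repeat the assay per mole of intact hormone.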